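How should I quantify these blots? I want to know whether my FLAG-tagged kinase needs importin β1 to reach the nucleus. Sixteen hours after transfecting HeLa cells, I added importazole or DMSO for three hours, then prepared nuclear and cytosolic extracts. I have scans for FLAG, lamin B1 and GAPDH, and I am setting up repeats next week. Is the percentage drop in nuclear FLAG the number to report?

That number alone can overstate the import defect. Within three hours, importazole can lower the overall amount of a transiently expressed protein, so you need to show that nuclear loss exceeds the general decline. Even with import blocked, the nuclear band may roughly halve while the cytosolic band weakens slightly instead of rising.

1. In your repeats, express a non-nuclear protein with the same FLAG tag and promoter in parallel. Give both constructs drug and DMSO, and save some whole lysate before fractionating.
2. Check purity by probing both fractions for lamin and GAPDH. Calculate N as nuclear FLAG divided by lamin, and C as cytosolic FLAG divided by GAPDH. These long-lived markers correct for loading, but can stay level while your kinase declines.
3. Take the control's nuclear signal as your background reference, and its cytosolic loss as an estimate of the general decline.
4. Within each of at least three independent experiments, calculate R = (N_drug / N_DMSO) / (C_drug / C_DMSO). This cancels any uniform drop. For example, keeping 45% of nuclear and 90% of cytosolic signal would give 0.5.
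5. Conclude that import is impaired if R is reproducibly below one and the control shows no similar nuclear loss. Equal proportional losses suggest reduced abundance alone. Do not trust R when the nuclear band is near background.
6. Blot drug and DMSO whole lysates for both constructs. The evidence for the decline comes from a few related proteins in one cell line, and labs report mixed results. Your control may also respond differently from your kinase. If totals fall sharply, check viability and reduce the dose or time.

For independent support, test whether importin β1 co-immunoprecipitates with the kinase, and image mutants that bind it poorly.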